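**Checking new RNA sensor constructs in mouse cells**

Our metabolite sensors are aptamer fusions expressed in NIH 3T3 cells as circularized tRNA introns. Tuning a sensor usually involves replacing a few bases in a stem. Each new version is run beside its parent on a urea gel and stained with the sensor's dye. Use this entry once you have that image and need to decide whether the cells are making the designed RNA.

Most people first compare band heights and call anything higher a longer, mis-spliced product. However, a circle's mobility can depend on folding that survives urea, and a few replaced bases may change it.

1. Log any shift or doublet as "cause unknown." Mentioning miscleavage now would favor an untested idea.
2. Write out the expected circle with the normal cuts. This accounts for designed insertions or deletions, which really do change length.
3. Make cDNA from parent and variant, and amplify with primers pointing away from each other. Products spaced one circle length apart support circularity, because reverse transcriptase can travel around repeatedly.
4. Sequence the junctions and align them to their precursors. This is the deciding step, since moved boundaries add exon bases or remove intron bases.
5. For doublets, read several clones or both bands. They may share a junction, but a pooled read could miss a minority species.
6. If junctions agree, record no detected change in splice sites, with conformation or modification as the leading but unconfirmed explanations.
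7. Repeat for every shifted version. Evidence for such shifts is limited, and some mutations may really move a cut.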